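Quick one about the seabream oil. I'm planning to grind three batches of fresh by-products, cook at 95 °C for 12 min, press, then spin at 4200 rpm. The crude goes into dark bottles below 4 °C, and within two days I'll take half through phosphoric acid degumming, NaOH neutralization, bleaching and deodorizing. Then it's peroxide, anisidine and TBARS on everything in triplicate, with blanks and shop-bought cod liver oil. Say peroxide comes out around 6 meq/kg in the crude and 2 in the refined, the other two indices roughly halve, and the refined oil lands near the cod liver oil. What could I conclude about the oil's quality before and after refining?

Let's follow the oxidation products from fish to cuvette. Grinding exposes the lipids to air, haem iron and enzymes, so some hydroperoxides form at once. Cooking makes some more and breaks others into aldehydes, while inactivating the enzymes. Pressing and spinning leave some polar lipid in the solids and some malondialdehyde in the water. Two cold, dark days should add little.

Could the cook be inflating our crude values? It probably contributes, but twelve minutes in a wet mash is a modest exposure, and whatever forms really is in the oil we made. Both halves share that history, so it cannot create the difference between them. It would matter only if we took 6 meq/kg to describe the lipid in the fresh fish.

Next, degumming and neutralization remove phospholipids, metals, free acids and water-soluble aldehydes. Bleaching decomposes hydroperoxides and adsorbs many of the products, and deodorizing strips the volatiles. So could peroxide fall simply because it has turned into aldehydes? If that dominated, we would expect anisidine to hold steady or rise, since it also detects aldehydes still attached to the glycerides. It halves, as does TBARS, which points to real net removal. Some material can remain as polymers that these tests miss, and hot deodorizing can cost us tocopherols and some EPA and DHA, which limits how broadly we use the word quality.

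We can conclude that the crude oil is modestly oxidized, just above the usual 5 meq/kg limit for edible fish oil, and that refining improves its oxidative quality. Peroxide falls by about two thirds to well within that limit, secondary markers halve, and the result is comparable on these indices to the cod liver oil tested. Claims about omega-3 retention or shelf life would need a fatty acid profile and a storage test.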